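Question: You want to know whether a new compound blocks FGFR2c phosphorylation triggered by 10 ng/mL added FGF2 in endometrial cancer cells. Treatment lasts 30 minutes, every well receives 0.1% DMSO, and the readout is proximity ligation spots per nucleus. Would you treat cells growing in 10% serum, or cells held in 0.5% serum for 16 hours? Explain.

Model answer: Solvent effects are the obvious concern, but DMSO is equal in all wells and cannot explain a difference between them.

More interesting is the period of deprivation before the measurement, since cells can scale back their own activities when supplies run short. Starved endometrial cancer cells can lose FGF2, probably silencing a self-stimulating loop, although they still respond strongly to added ligand. Findings differ among labs and cell types, so anyone seeking such a loop should check ligand and phosphorylation at both serum levels.

That error requires the cells to be the source of the stimulus. Here the experimenter supplies it. Their own FGF2 may well fall, but this cannot change whether the compound blocks the added dose, and a quieter baseline makes the response easier to see.

I would use 0.5% serum for 16 hours, then compare vehicle, FGF2, compound, and FGF2 with compound.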